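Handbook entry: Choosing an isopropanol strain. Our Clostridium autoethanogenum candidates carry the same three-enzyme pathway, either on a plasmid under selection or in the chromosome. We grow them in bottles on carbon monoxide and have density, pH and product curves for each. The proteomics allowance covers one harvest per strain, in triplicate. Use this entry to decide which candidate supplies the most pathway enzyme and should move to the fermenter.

Strains with similar enzyme levels in early growth can diverge by stationary phase, and plasmid expression can fall despite selection.

1. Locate each strain's plateau on its own curves, because timing varies.
2. Harvest as it enters stationary phase, with gas available and before density falls. An exponential sample may precede the difference between producers.
3. Add an early exponential harvest if funds allow, because late divided by early abundance distinguishes fading from consistently weak expression.
4. Let final titers settle disagreements, because evidence for this timing is limited.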